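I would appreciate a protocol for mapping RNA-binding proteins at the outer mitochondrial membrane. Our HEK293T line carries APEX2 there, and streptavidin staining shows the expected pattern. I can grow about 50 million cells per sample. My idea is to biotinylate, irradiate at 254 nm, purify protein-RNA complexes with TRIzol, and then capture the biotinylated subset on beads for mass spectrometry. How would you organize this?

The most important change is to replace UV with mild formaldehyde. UV apparently crosslinks only a small proportion of bound protein, and your beads will keep just a fraction of that. Formaldehyde supplies much more for the second enrichment.

1. Complete and quench the APEX2 labeling first, because prior fixation degrades spatial specificity.
2. Fix for 10 minutes at room temperature with 0.1% formaldehyde in PBS. Quench for 5 minutes with 125 mM glycine.
3. Lyse each sample in 1 mL TRIzol, mix with 200 µL chloroform, centrifuge and retain the interphase. Repeat twice.
4. Precipitate with methanol. Dissolve in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat for 20 minutes at 95 °C.
5. Once cool, add 2 µg RNase A/T1 for two hours at 37 °C, then another 2 µg overnight.
6. Separate again, precipitate the organic-phase proteins, and redissolve them for streptavidin capture.

Pilot this by blotting equal fractions from formaldehyde, UV, uncrosslinked and no-RNase samples. Look for RNase-dependent hnRNP C and SRSF1, with no histone H3 or actin, and measure your own gain over UV. The evidence for selectivity covers only a small marker panel, so it does not guarantee equal purity across the proteome.

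For the mass spectrometry data, use reference lists of expected and unexpected proteins to set cutoffs that maximize the true-positive rate minus the false-positive rate. Discard glycoproteins, which enter the interphase without RNA. Filter gently against the uncrosslinked control, since proteins with RNA recognition motifs can be recovered without crosslinking and so have low ratios.

Finally, treat the list as RNA-associated proteins. Formaldehyde can retain a binder's neighbors, so repeat the capture with UV for the hits you want to describe as contacting RNA directly.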